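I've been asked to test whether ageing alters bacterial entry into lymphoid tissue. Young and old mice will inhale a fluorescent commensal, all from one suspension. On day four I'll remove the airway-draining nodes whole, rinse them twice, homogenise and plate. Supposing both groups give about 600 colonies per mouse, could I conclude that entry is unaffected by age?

The obvious worry is a difference between bacterial batches, but the shared suspension removes that.

What bothers me more is reading "inside" from everything recovered in a sample. When an assay can't distinguish a compartment from its surroundings, it credits the compartment with both. Cell biologists meet this when tiny vesicles stay in a supernatant and their enclosed cargo is scored as free cytosolic protein.

My extra material is the capsule and attached lymphatics, where drained bacteria lodge and rinsing is unlikely to dislodge them all. I'd overestimate entry, and could miss its complete loss in old mice.

Hundreds of colonies, even a thousand, can come almost wholly from outside the lymphoid tissue, so I could claim only similar recovery. I'll add mice of each age for imaging, leaving the capsule and adjacent tissue on. I'll stain sections from several depths for B220, CD3 and nuclei, scan them to their margins, and assign each intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Then I'll compare interior counts between ages, keeping the plates as evidence of viability.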